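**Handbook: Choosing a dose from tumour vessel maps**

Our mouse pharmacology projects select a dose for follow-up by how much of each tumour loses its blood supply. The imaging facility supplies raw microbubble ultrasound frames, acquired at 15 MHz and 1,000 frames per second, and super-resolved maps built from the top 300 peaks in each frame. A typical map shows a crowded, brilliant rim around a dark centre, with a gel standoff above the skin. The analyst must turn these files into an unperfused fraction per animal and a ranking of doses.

Establish that the dark centre survives reprocessing before ranking anything. A peak quota can wipe out faint central vessels, even when set above the expected number of bubbles, and so credit a dose with an effect it never had.

1. **Count the detections per frame.** A quota that is never filled has removed nothing. If it is filled, rim echoes, clutter and noise may be displacing weak bubbles.
2. **Where it is filled, rebuild without it, altering no other setting.** Continuous central vessels above the gel background show that the gap was artificial. Support for this effect is limited and qualitative, so check each dose group.
3. **Take no measurements from that rebuild.** Its false localizations can make dead tissue appear perfused. Return to the raw frames.
4. **Register by phase correlation, then filter by singular value decomposition.** Use about 800 frames and cut at the singular value curve's first inflection to remove tissue echoes.
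5. **High-pass near 50 Hz if tissue lingers.** Axial flow below v = c × cutoff / (2 × transmit frequency), with c the sound speed, is suppressed too. That means about 2.5 mm/s, so reduce the cutoff for slower tumour vessels.
6. **Subtract the intensity standard deviation of a vessel-free region everywhere.** This lowers the noise, provided the region is representative. Never use the centre, whose status is in question.
7. **Process each sign of temporal frequency separately.** This untangles opposing flows.
8. **Localize with a Gaussian kernel and no binding quota.** Start at 3 × 3 pixels and compare sizes, since sampling matters.
9. **Track by optimal assignment.** Demand 10 or more consecutive frames, because noise seldom persists.
10. **Verify, then rank.** Require an almost empty reference region, distinct rim and centre, and plausible counts. Exclude filter loss, plane selection and poor sensitivity before scoring gaps as unperfused. Divide unperfused area by tumour area, using identical rules for all doses.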